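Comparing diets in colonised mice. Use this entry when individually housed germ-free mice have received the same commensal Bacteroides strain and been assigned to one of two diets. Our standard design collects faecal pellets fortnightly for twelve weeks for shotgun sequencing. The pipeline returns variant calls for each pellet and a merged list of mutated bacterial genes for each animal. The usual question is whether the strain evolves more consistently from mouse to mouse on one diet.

The merged list hides how many pellets contained each mutation. One-off detections private to a mouse lower its Jaccard overlap with others (genes in both divided by genes in either), so unequal numbers of them can mimic a dietary effect on lasting evolution.

1. Return to the pellet calls and exclude ancestral, synonymous and rare variants. Continue even if you also correct for chance overlap, because neither measure removes brief spikes.
2. Count sampling dates per mutation per mouse. Counting by gene would let unrelated spikes imitate persistence.
3. Make one gene list from everything and another from mutations found on two or more dates. This contrast is what exposes dilution.
4. Check the number of genes lost against diet, coverage and batch, since one-offs may be technical.
5. Compare mean within-diet overlap using each list. Permute mice, since pairs are not independent.
6. Recheck with abundant mutations first seen in week twelve restored, as they could not recur.
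7. Present both differences, because the amount of dilution varies. Use the filtered one for claims about durable change.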